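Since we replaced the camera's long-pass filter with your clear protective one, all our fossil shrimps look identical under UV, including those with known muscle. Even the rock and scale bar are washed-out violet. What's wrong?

The clear filter is the problem, and if I suggested it as a replacement, that was my mistake. It lets reflected UV and violet light from the lamp swamp the faint fluorescence, which is why even the scale bar looks violet.

- Refit the long-pass filter. If it's gone, get one cutting on around 420 to 450 nm, such as a Wratten 2E.
- Darken the room, shoot RAW with your old white balance, and bracket from ISO 200, f/8 and about ten seconds.
- If violet remains, put UV-pass glass such as ZWB2 over your lamp, assuming it's 365 nm, to cut visible leakage.

Test on a specimen with known muscle, then reshoot everything taken since the swap, as editing won't recover the contrast.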